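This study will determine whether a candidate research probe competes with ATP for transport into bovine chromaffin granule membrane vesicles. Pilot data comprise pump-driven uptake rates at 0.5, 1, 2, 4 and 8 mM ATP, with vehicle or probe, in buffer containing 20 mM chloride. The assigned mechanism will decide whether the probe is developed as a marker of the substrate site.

Mechanism will not be assigned from the pilot Km values. Optimal chloride increases with ATP, so this buffer inhibits most at low ATP. Added ATP relieves that inhibition while also supplying substrate, and a probe that merely strengthened chloride inhibition could appear competitive.

We will first collect chloride curves spanning 0 to 100 mM, sampled densely below 30 mM, at every ATP level with and without probe. Reactions will use magnesium acetate, creatine phosphate and creatine kinase. Sulfate, phosphate and phosphoenolpyruvate will be excluded because each would be a second inhibitor.

After subtracting matched bafilomycin blanks, we will locate the maxima and fit optimal chloride = a + b × [ATP] for each treatment, without extrapolation. Probe effects on peak height and position will be reported separately, and any fixed-chloride Km will be labeled with its chloride concentration.

Oxonol V readings will precede any attribution to driving force, since high chloride can eliminate uptake while sparing most of the potential. Because the shift's cause is unknown, even a competitive pattern will be considered provisional.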